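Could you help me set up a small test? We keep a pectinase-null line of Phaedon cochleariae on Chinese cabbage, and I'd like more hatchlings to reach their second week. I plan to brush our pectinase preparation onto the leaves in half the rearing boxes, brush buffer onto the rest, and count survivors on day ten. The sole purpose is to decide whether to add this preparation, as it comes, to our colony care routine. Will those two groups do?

Yes, those two groups will do. Extra controls become necessary when you want to credit a rescue to catalysis. In these larvae, even boiled pectinase or bovine serum albumin improves survival somewhat, so the advantage over buffer overstates what pectin breakdown contributes. But you are deciding whether to use the preparation as it comes. Every additional survivor counts toward that decision, however the preparation saved it, and enzyme against buffer measures exactly that total.

First decide how large a gain would repay the daily brushing, and choose the number of boxes to detect it, allowing for your usual variation between boxes. Spread hatchlings from each egg batch across the boxes at equal density, then assign the boxes to treatments at random. Use the same liquid volume and wetting agent in both groups, and supply freshly treated leaves daily.

On day ten, calculate the proportion alive in each box and estimate the difference between treatments with a confidence interval, using boxes as replicates. If the gain is clear and worth the labor, add the preparation to your routine.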